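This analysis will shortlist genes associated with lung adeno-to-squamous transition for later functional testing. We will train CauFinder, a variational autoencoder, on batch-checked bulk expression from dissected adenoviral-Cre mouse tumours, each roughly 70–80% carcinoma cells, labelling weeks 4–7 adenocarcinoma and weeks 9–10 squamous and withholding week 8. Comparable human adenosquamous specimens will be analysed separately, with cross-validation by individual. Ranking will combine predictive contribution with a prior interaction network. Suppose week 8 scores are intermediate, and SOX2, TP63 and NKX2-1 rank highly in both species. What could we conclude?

Because week 8 is withheld from training, its intermediate scores would indicate that the model places unseen tumours sensibly between the two states. With bulk tissue, we must consider whether the ranking could instead reflect stromal or immune content. That would require these populations either to express the genes substantially or to dilute the carcinoma signal very differently between stages. However, SOX2, TP63 and NKX2-1 are expressed here predominantly by epithelial cells, and a shift from 70% to 80% carcinoma changes their signal only about 1.14-fold. Dilution would also move them together, whereas squamous transition is expected to raise SOX2 and TP63 while lowering NKX2-1, usually by severalfold or more. Admixture is therefore not a plausible explanation for these hits.

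High ranks in the separately analysed human specimens would support relevance beyond the mouse model. We would conclude that SOX2, TP63 and NKX2-1 are associated with adeno-to-squamous transition in both species and shortlist them for functional testing, with SOX2 and TP63 as candidate promoters of squamous identity and NKX2-1 as a candidate restraint.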